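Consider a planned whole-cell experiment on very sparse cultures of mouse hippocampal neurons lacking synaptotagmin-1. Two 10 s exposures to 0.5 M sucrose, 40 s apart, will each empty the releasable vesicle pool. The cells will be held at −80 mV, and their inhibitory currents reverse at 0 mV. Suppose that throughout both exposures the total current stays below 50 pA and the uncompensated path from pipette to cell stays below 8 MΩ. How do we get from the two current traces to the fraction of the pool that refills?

Begin with the vesicles. If the full pool contains N vesicles and each delivers a charge q, the first transient carries Q1 = Nq. If a fraction f refills, the second carries Q2 = fNq. Hence Q2/Q1 = f, provided that the recording registers the same charge per vesicle both times.

Next ask whether the electrode could break that condition. Let V be the driving force, the difference between holding and reversal potentials. A current I passing through the uncompensated access resistance R, which lies between pipette and cell, uses up a voltage IR. For a linear conductance g, and using magnitudes, I = g(V − IR).

The ideal current would be gV, so the recorded current is the ideal one multiplied by 1 − IR/V. The charge ratio is distorted when this factor differs appreciably between responses.

That is a real concern with large currents. In cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, access resistance ends up about twice as high at the second of two sucrose pulses 40 s apart. The equation then predicts that Q2 loses more than it otherwise would, pulling the ratio down.

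Now insert our limits. The driving force is 80 mV. The largest voltage error is 50 pA × 8 MΩ = 0.4 mV, so IR/V never exceeds 0.005. The factor therefore lies between 0.995 and 1 at every moment, and the ratio can shift by no more than about half a percent. These limits cover both exposures, so they already include any rise in resistance, whatever produces it.

The voltage errors are negligible, and the simple derivation stands. Subtract the steady current from each response, integrate the two transients, and report Q2/Q1 as the fraction refilled in 40 s.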